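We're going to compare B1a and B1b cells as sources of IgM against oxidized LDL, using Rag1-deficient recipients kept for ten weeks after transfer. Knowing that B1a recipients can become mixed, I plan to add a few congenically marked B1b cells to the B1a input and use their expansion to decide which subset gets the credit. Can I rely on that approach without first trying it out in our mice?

No. The spike-in is a proposed test for outgrowth, and it has not been shown to assign antibody. With mixing itself differing between labs, begin by seeing whether your recipients mix.

To see why, write a recipient's specific IgM as T = A + B, where A comes from descendants of B1a cells and B from descendants of B1b cells. A group comparison assumes that B is negligible in B1a recipients. If those mice carry both subsets, that assumption is unsupported, and one titer cannot determine two unknowns. Dividing by total B cells merely rescales both terms.

Endpoint staining supplies another quantity:

N = live lavage cells × subset fraction of live cells.

However, N classifies cells by current CD5 expression, whereas A and B are defined by ancestry. It can reveal mixing without solving the equation.

Run a pilot, calculate N for CD5-positive and CD5-negative B1 cells in every mouse at ten weeks, and compare composition with the input. If phenotypes hold, compare titers directly. If they mix, try the spike-in to see whether marked cells expand disproportionately, and meanwhile report IgM by the population transferred.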